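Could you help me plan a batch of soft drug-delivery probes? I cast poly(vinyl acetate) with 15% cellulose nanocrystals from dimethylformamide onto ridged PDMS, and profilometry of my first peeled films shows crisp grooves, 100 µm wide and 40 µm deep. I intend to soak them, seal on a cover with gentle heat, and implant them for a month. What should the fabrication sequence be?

Most people would bond those films as they are, but simply cast grooves lose half to three quarters of their depth during soaking and bonding. Press the next batch before peeling it.

Vacuum-dry the castings at 60 °C for a week. With each film still on its mold, heat-press it between PTFE sheets at 90 °C for one hour, then cool and demold. Press the cover on its flat slab too. The grooves start somewhat shallower but hold their shape, possibly because the film becomes denser. There is no established pressure, so use the lowest that gets test pieces through bonding. Soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes.

Also redraw the channels at about 50 µm wide. The wet material is so soft that a 100 µm roof can stick to the floor after implantation, even when pressed. Animal evidence is limited, so monitor delivery throughout the month.

Measure depth on bonded cross-sections, and accept only devices that bubble solely at their outlets when you push air through them underwater.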